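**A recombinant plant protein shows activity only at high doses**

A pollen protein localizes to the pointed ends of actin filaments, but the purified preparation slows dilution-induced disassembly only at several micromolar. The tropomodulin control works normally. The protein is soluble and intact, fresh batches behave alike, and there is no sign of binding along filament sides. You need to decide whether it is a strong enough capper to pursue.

Writing it off as a weak capper would treat its ability to hold subunits on as a measure of its ability to keep new ones off. These are separate activities. Blocking growth can take around a hundredfold less protein, enough to reverse a ranking against tropomodulin. Excluding side binding does not make the disassembly midpoint an affinity.

**Remedy**

1. Test growth directly. Incubate the protein with seeds made from 0.8 µM F-actin and 8 nM capping protein. Add 2 µM actin monomers (8% pyrene-labeled) in polymerization buffer and measure the initial slope.

2. Start at a few nanomolar and work up to micromolar, extending the series until it brackets the midpoint. This choice matters most, because your previous doses may all be saturating.

3. Obtain matching disassembly data. Polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with the pollen protein, and dilute to well below 0.6 µM actin. Fit a single exponential.

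4. Run tropomodulin through both assays. Divide each rate by its control without test protein, then fit r = 1 − A·c/(K + c). Here r is relative rate, c is dose, A is maximal fractional inhibition, and K is the midpoint.

5. Record the growth K as an apparent dissociation constant and the disassembly K as a half-maximal inhibitory concentration. If only the first is low, you have a potent growth blocker that protects poorly against loss.

**Verification**

Tens of nanomolar protein cannot sequester enough of 2 µM actin to inhibit strongly. Still, test monomer binding by sedimentation velocity and confirm normal barbed-end growth by single-filament microscopy. Look for nucleation at high doses, since new barbed ends can conceal inhibition.

**If growth inhibition is also weak**

Accept that result. Evidence for the large gap comes from one protein family in vitro and may not apply to yours. Either way, a claim about true affinity requires direct binding measurements.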